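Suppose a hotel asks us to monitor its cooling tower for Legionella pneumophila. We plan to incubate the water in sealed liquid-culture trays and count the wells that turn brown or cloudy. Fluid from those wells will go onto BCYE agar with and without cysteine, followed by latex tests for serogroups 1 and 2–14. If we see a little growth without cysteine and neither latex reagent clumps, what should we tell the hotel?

Tell them that the result is presumptive L. pneumophila, and then identify the species directly from the well fluid.

You have learned that this organism needs cysteine, so you will be tempted to call a false positive. But in Legiolert cultures of Southern Nevada groundwater, some wells that contain L. pneumophila give slow, sparse growth without cysteine and no reaction with Oxoid latex. Whether cooling tower water does the same is unsettled, so assume that it can.

There are two ways to settle the sample, and neither depends on cysteine requirement or latex antigens. Both begin by spinning 1 mL from a large positive well at 13,000 × g for 2 minutes.

The first is species-specific mip qPCR. Resuspend the pellet in 200 µL of molecular-grade water and heat it at 95°C for 10 minutes. Combine 1 µL with 5 µL of SsoAdvanced Probes Supermix, 0.4 µL of each primer, 0.25 µL of 20 µM probe and water to 10 µL.

The second is MALDI-MS. Wash the pellet in 1 mL of LC/MS-grade water, resuspend it in 300 µL and add 900 µL of ethanol. Spin, remove all the liquid and air-dry for at least 5 minutes. Resuspend in 25 µL of 70% formic acid, add 25 µL of acetonitrile and spin again. Spot 1 µL of supernatant in duplicate, dry, and overlay with 1 µL of HCCA matrix. You need at least one L. pneumophila score above 2.00.

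Notice that we never picked a colony. Isolation costs at least two days, and if a lookalike shares the well, a colony from the cysteine-free plate could be the wrong organism.

So, for the hotel, report L. pneumophila if the fluid confirms. If it does not, test more positive wells, and call a false positive only when those fail too.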